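Disabling something often just weakens it. Take the classic mutation used to stop bacterial RNA polymerase from binding the stress signal ppGpp at one site. It spares most contacts with the signal's guanine, and possibly some binding. Treat it as a true null, and you underestimate how much that site protects against DNA damage.

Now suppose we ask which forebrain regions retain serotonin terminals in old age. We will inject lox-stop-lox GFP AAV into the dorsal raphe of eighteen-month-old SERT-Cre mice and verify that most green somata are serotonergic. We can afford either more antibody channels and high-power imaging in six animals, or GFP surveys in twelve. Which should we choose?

The survey takes a small engineered obstacle for complete absence, so whatever slips past it joins the result. Our stop cassette is that polymerase mutation, and GFP made without Cre matches the suspected leftover binding. Axons from other raphe neurons could make a depleted region look innervated, in twelve mice as easily as in six.

So choose the six. These vectors leak, as FLEX ones do, and something like 1–10% of labeled ascending axons can be non-serotonergic though the injection site passes inspection. Spend your channels on serotonin transporter and serotonin alongside GFP. Step through confocal planes in every terminal field, and map it only when one of those markers travels with the green axons.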